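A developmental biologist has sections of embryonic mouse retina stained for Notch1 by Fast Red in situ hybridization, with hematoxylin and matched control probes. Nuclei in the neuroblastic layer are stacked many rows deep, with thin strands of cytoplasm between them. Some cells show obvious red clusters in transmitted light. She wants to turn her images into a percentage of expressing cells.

Start with how a pixel gets its color. Transmitted light passes through both stains, so its intensity is approximately I = I0 × H × R, where I0 is the illumination and H and R are the fractions passed by hematoxylin and red product. A dot changes the intensity by I0 × H × (1 − R).

Over pale cytoplasm, H is large and the dot shows. Over stacked nuclei, H is small and only heavy deposits remain obvious. Brightfield counting thus favors strong expressers.

Fast Red also emits light when excited, giving bright dots against dark nuclei. It follows that she should photograph each existing field again with a Cy3 filter, take cell boundaries from brightfield, and count dots in fluorescence. Border dots stay unassigned. A cell is "not detected" only if it falls below a cutoff from the negative probe at matching settings and the positive probe shows intact RNA.

This argument makes an undercount plausible in retina without establishing its size. She can measure it by dividing fluorescence-only positives by total fluorescence positives.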